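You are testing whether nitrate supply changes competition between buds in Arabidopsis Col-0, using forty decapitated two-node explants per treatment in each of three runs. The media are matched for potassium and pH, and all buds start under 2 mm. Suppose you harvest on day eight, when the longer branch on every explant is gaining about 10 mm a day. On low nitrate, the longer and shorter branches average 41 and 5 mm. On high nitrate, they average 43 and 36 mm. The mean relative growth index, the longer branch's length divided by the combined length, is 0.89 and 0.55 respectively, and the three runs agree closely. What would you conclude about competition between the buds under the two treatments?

The longer branches average 41 and 43 mm, while the shorter ones average 5 and 36 mm. Almost the whole treatment difference therefore lies in the second branch. The indices fit those lengths, and a mean of 0.55, so near the minimum of 0.5, cannot conceal many strongly lopsided explants.

A fixed harvest day can catch treatments at different stages, and this index changes as branches lengthen. But the leaders are nearly equal in both length and current growth rate, which suggests that they activated at about the same time. A general delay on low nitrate fits poorly. Starting differences below 2 mm are also too small to account directly for the gap.

Nitrate salts bring potassium with them, and nitrate uptake tends to raise pH. The media are matched for both at the outset, though the replacement anion must differ. If that anion, osmotic stress or later pH drift were broadly harmful, I would expect the leading branch to suffer too, and it hardly differs. Decapitation wounds the stem as well as removing apical auxin, but both treatments share that injury.

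Nitrate is also building material, and total growth is lower when it is scarce. Yet a uniform restriction would shrink both branches and preserve their ratio. Instead, one keeps growing at full speed while the other barely extends. That is the pattern expected from competition, whether it operates through auxin transport or through capture of limited nitrogen. These lengths cannot identify the mechanism, or tell me whether the shorter bud would eventually escape.

I conclude that low nitrate strengthens competition between the buds, as this assay measures it, so that one dominates through day eight, whereas high nitrate lets both grow almost equally. With such a large difference, forty explants per treatment in each of three agreeing runs, and comparable leading branches, I am confident enough to report that reading without a further experiment.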